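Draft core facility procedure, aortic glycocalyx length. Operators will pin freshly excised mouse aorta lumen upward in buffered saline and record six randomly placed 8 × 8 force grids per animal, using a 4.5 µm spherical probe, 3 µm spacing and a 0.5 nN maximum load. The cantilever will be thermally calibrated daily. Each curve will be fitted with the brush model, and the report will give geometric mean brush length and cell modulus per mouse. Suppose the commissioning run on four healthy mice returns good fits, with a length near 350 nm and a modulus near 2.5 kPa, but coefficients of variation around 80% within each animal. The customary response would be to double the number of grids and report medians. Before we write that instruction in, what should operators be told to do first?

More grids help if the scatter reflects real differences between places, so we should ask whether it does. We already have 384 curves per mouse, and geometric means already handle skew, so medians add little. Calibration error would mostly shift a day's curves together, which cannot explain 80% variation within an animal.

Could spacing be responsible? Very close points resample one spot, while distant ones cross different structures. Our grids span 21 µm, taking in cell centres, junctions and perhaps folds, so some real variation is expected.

What would our fit return if one of those places had no glycocalyx at all? We might hope for zero length, but the model takes the cell modulus from the deep part of the curve and assigns the extra force near contact to a brush. A bare cell that stiffens with depth could therefore acquire a coat on paper, with a good fit.

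That shows the mistake is possible, but we cannot calculate how often it occurs. The little experimental evidence available on excised aorta suggests that bare patches are common, and that they return short false lengths with moduli several times those of covered sites. Our 350 nm and 2.5 kPa may describe neither surface, and medians of more grids would still mix them.

We should tell operators first to plot log length against log modulus for the existing curves and cluster them into long, soft sites and short, stiff sites. They should check that the two groups really separate and map to coherent patches. For each mouse, we then report the long, soft fraction as coverage and calculate brush length and the brush model's cell modulus from those sites only. We discard the other lengths and call those sites bare, meaning only that no brush was mechanically detectable.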